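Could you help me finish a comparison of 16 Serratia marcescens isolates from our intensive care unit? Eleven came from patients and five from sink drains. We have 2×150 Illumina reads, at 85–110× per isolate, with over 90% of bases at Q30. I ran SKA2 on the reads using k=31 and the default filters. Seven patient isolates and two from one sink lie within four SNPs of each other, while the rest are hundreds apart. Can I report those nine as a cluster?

Yes, go ahead with the distances you have. SKA2's default minimum count of 5 hides real SNPs when reads are shallow, below about 30×. Your lowest isolate has 85× of good-quality reads, so real k-mers clear that threshold comfortably and there is no reason to retune or rebuild.

Report the nine as a closely related cluster, giving the depth, k and default settings. Then compare the patients' beds and admission dates with the sink's location and sampling dates, since similarity alone cannot tell you whether the drain was the source or was seeded by a patient.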